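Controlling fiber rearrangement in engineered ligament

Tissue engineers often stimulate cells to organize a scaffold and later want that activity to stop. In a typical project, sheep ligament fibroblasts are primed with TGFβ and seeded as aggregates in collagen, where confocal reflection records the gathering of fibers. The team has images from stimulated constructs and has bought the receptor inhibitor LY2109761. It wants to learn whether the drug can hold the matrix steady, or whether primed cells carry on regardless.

The answer depends heavily on concentration, because more inhibitor can produce less inhibition. Human dermal fibroblasts largely stop remodeling near 2 µM LY2109761, whereas ten times as much makes them remodel through MEK–ERK with no TGFβ added. Since they remain viable and SMAD stays suppressed, a single large dose can pass routine validation and falsely suggest that priming is irreversible.

Begin by defining the assay's range with primed constructs given either vehicle or TGFβ. Keep aggregate spacing constant, for example at 900 µm, and after 72 hours average the reflection signal through a fixed volume between them that contains no cells.

Next, titrate against that signal. Pretreat for 90 minutes with 0.25, 0.74, 2.2, 6.7 or 20 µM before supplying TGFβ. All constructs should receive the same DMSO concentration, at most 0.2%. A reduced design can use about 2 and 5 µM, but should not rely on 10 µM, which may already lie past the optimum.

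Equally important, give some constructs the inhibitor alone, particularly at the highest concentration. A signal above vehicle exposes drug-driven remodeling.

Express each result as inhibition = (T − D)/(T − C). Here C denotes vehicle, T denotes TGFβ, and D denotes TGFβ with inhibitor. One means complete suppression and zero means none. Read the values individually, since a standard sigmoid cannot show a return toward zero.

Then select the lowest concentration that shuts down SMAD and restrains remodeling without increasing cell death or the phospho-ERK to total ERK ratio. Should fibers still gather under heavy dosing, cut the dose first. Afterward, a nontoxic amount of PD0325901 can test whether that activity needs MEK, although TGFβ-driven remodeling shares this requirement.

Treat these concentrations as starting points from a single, lightly replicated system. The responsible target is unknown, and each new cell source, inhibitor or medium-change schedule calls for a fresh titration.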